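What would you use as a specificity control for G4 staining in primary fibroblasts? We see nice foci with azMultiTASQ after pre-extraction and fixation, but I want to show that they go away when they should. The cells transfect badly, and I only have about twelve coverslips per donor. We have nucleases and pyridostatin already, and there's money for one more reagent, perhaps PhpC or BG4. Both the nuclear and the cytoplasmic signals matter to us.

I'd use nucleases plus pyridostatin competition, and spend the money on BG4. Nucleases show which nucleic acid carries the signal, competition tests whether the probe occupies G4 ligand sites, and BG4 provides independent detection. None needs transfection.

For each donor, I'd divide the coverslips this way:

1. Use two as references, incubated in nuclease buffer without enzyme, because incubation alone can strip signal from extracted cells.

2. Give one the click dye without probe to define background.

3. Treat one with DNase I, one with DNase-free RNase A and one with both. Start around 100 U/mL and 100 µg/mL respectively, for an hour at 37 °C after fixation. Cytoplasmic foci should mainly respond to RNase, while nuclear foci may need both enzymes.

4. Use two for competition, adding pyridostatin after fixation, before and during probe incubation, at roughly five to ten times the probe concentration. The signal should fall, although a failure to compete is not conclusive.

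5. Treat one live with 5 to 10 µM pyridostatin overnight, then wash before fixing. Here you expect more foci.

6. Stain two with BG4, one after live vehicle and one after live pyridostatin, to see whether it follows the same trend. Keep it separate from TASQ, since they may compete.

7. Keep the last as the TASQ vehicle control, without the buffer incubation.

Score nuclei and cytoplasm separately in about 100 cells per coverslip at fixed settings, and treat donors as your replicates. Work out the digestions on spare cells first. DNase removes much of the DAPI signal, which confirms that it worked, but you will need something like a lamin stain to outline nuclei. Time the pre-extraction exactly, because it removes soluble RNA and your cytoplasmic signal represents only what remains.

I wouldn't rely on PhpC to make the foci go away. With your staining protocol it can itself raise counts, especially in the cytoplasm, though fibroblasts may differ. If you try it later, allow four coverslips: vehicle, pyridostatin, PhpC alone, and PhpC followed by pyridostatin. Then ask whether pyridostatin gives a smaller rise over PhpC alone than over vehicle, in both fold change and foci added.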